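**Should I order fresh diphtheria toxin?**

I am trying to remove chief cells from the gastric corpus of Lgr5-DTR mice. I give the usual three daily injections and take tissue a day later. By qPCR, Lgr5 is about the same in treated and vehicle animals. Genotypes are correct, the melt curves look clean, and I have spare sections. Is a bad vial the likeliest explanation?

**Best answer:** Your vial may be fine. On that schedule, Lgr5 can sit at vehicle levels even when almost every chief cell is gone. The likely reason is that injury increases stromal Rspo3, prompting surviving gland and isthmus cells to make enough Lgr5 to replace the lost signal. Their transcripts also confuse in situ hybridization.

Stain your spare sections for the chief cell marker GIF, together with GSII and Ki67. In equivalent corpus areas, count GIF+ cells in glands cut along their length, listing GIF/GSII double positives separately. Divide each mouse's count per gland by the vehicle average and subtract from one.

Near-total loss at the base, with normal controls, indicates success once histology confirms that the cells are absent. Nearby Ki67 should rise. Try 80–90% depletion as an unvalidated starting threshold and adjust it with a pilot. If GIF+ cells are still intact, then troubleshoot the injections and reagent.

The evidence is modest and not every lab sees this, so compare both readouts in your own animals.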